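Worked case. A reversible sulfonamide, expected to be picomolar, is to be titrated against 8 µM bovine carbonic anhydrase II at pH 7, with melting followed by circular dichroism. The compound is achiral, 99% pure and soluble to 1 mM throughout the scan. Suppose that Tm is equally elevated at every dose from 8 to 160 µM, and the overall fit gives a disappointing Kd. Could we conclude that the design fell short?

Most readers will first suspect precipitation, but the top dose is well below the solubility limit.

More telling is that a constant is being taken from a model whose shape the data do not follow. Equilibrium theory has stability growing with free ligand even after all sites are filled. A complex that releases its ligand too slowly during heating might not show that growth. The calculation can then explain an unchanging response only by assigning poorer affinity to each higher dose.

In this case, Tm stops moving at 8 µM, exactly one equivalent. Since the Kd inferred from a given Tm is proportional to free ligand, every later point pulls the answer towards weak binding, and a successful compound could be rejected. Such plateaus occur with picomolar sulfonamides on carbonic anhydrase IX, though the kinetic explanation is untested. For the bovine enzyme, this is grounds for withholding judgement, and the correction needs its own validation.

Determine the active protein concentration and sample densely from 4 to 16 µM. If the corner falls at 1:1, make a ligand-depletion model pass through the ligand-free Tm and the first saturated point, leaving the remaining plateau out. Next, weaken binding by repeating at pH 5, using that condition's unfolding parameters. Convert each result:

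Kd,int = Kd,obs / [(1 + 10^(pKs − pH))(1 + 10^(pH − pKz))]

Here pKs belongs to the sulfonamide and pKz to the bovine enzyme's zinc-bound water. Judge the design on the anchored estimate only if the two intrinsic constants agree within about twofold.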